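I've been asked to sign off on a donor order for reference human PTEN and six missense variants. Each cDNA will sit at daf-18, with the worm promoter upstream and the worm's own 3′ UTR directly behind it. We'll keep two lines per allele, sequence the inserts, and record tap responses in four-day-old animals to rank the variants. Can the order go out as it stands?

All seven donors share an untested premise, that regulatory sequences suited to one reading frame will serve another equally well. When that fails, a gene can be perfectly assembled and transcribed while supplying too little activity to notice. Every derivative inherits the fault, and extra lines merely reproduce it.

For us the shared baseline is reference PTEN, which doesn't rescue tap responses between these flanks. Low protein may be why, but that isn't established. Harmless and damaging variants would all pile up at the null value, and I might blame the species gap, although one copy of PTEN can work in this animal.

So I'll hold the order and redraw the reference as native promoter, GFP::T2A, in-frame PTEN with stop codon, and unc-54 3′ UTR, with the selection cassette staying downstream. I can't say which difference brings the rescue, so I'm keeping them all. That strain gets tested first, on the same day as wild type and a matched null. Once it separates clearly from the null, I'll order the six variants in the identical layout, plus inactive G129E, which should resemble the null.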